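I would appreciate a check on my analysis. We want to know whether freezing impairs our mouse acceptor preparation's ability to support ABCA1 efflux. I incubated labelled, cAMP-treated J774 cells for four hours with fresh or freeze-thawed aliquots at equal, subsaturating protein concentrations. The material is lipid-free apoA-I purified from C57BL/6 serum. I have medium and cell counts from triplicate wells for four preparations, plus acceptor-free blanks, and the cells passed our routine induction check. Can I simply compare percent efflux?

Yes, you can. Total efflux becomes misleading when the acceptor is apoB-depleted mouse serum. Its mature HDL collects cholesterol mainly by other routes, so ABCA1 may supply only about 1 percentage point of a 10-12% total, far less than human serum would lead you to expect. Your wells received purified, lipid-free apoA-I, with no mature HDL added. Efflux to that acceptor from induced cells is predominantly ABCA1-mediated, so the usual reading is appropriate.

For each well, divide the medium counts by the sum of medium and cell counts and multiply by 100. Subtract the acceptor-free blank and average the triplicates. Then calculate frozen minus fresh efflux for each preparation, and report the mean of those four differences with its confidence interval. The preparations are your independent replicates.

Your induction check shows that the cells responded, and working below saturation allows a loss of activity to show. A consistent drop would indicate that freezing has made the protein a poorer ABCA1 acceptor.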